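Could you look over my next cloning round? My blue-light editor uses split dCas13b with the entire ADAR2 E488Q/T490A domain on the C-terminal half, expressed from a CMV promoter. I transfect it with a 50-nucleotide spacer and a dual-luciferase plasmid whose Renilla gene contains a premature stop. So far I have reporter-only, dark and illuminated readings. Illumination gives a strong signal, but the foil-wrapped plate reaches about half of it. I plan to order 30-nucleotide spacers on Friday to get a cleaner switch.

Hold that order, because your deaminase is the likelier source. Overexpressed hyperactive ADAR2 can rescue a stop reporter unaided, while the guide generally adds a small increment. Despite the T490A substitution, your variant tends to be strong in darkness as well as light.

1. Alongside reporter-only (R), dark (D) and light (L) wells, run the reporter with the deaminase half, both without guide (A) and with guide (G). Normalize to the control luciferase and match deaminase expression.
2. Calculate (A−R)/(D−R), the approximate fraction of leak that needs no guide. Repeat A with the deaminase on an unrelated protein to check that Cas13 is dispensable.
3. If that fraction is large, compare your domain with wild-type and E488Q. Take the best L/D with usable editing. Lower expression might also help, but needs testing.
4. Blame the guide only if G−A is substantial, and the split or dimerizer only if D−G is.
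5. Finally, tile spacers and mismatch positions under both lighting conditions. Retain the 50-nucleotide design, which may edit better, and confirm by sequencing RT-PCR products.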